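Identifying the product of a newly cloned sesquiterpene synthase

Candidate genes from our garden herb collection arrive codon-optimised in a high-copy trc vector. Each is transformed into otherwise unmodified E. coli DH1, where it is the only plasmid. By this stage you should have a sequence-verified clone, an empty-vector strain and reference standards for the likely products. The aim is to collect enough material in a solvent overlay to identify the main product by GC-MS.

Use the trc clone in DH1 as supplied. Rebuilding under T7 in a DE3 host is worthwhile when an introduced mevalonate pathway delivers farnesyl diphosphate (FPP) faster than the synthase consumes it, leaving a surplus that inhibits mevalonate kinase. These cells carry only the synthase plasmid. Their modest FPP supply comes from the native MEP pathway, and they have no mevalonate kinase to inhibit, so that reason for recloning is absent.

1. Start overnight cultures from three colonies and from the empty-vector strain, with antibiotic. Replicates show whether a peak is reproducible, and the control reveals compounds made by the host.
2. Dilute each 1:100 into fresh selective Terrific Broth, filling no more than a quarter of the flask so that it stays aerated.
3. Grow to mid-log phase and induce with IPTG. A concentration of 0.5 mM is a reasonable starting point for trc.
4. Add one-fifth volume of nonane straight away, because volatile products otherwise escape. Continue shaking at 30°C.
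5. Withdraw a little overlay after 24, 48 and 72 hours. Native precursor supply gives small amounts, so a peak may become clear only late.
6. Centrifuge each sample and dry the organic layer over sodium sulfate to keep cells and water out of the instrument.
7. Run the samples with a solvent blank and the standards. Assign a product only if it is missing from the control and matches a standard in both retention time and spectrum, since sesquiterpene isomers often fragment alike.
8. If nothing appears, check the soluble protein fraction before calling the gene inactive, because plant enzymes sometimes fold poorly in bacteria.

Record the identity and freeze the clone. Revisit the promoter if the gene later goes into a production strain with a mevalonate pathway.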